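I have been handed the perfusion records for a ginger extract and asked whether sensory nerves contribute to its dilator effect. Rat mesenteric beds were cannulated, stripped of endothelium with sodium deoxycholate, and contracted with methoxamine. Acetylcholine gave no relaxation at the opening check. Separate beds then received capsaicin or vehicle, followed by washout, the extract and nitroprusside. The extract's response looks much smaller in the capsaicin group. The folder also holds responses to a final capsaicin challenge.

Before I attribute the missing dilation to nerves, I should ask what else capsaicin could have removed. In an intact bed, the calcitonin gene-related peptide it releases can nearly shut down stimulated endothelial nitric oxide (NO) production within an hour, while prostanoids keep acetylcholine relaxation looking normal. An endothelial dilator can then pass for a neural one.

These beds, however, lost their endothelium before either treatment, and the absent acetylcholine response confirms it. Neither group had endothelial NO to lose, so its suppression cannot explain the difference. The ordinary comparison will do.

I will check that methoxamine tone was similar between groups, that the final capsaicin challenge dilated only the vehicle beds, and that nitroprusside relaxed both groups equally. Then I will express each extract response as a percentage of induced tone and subtract the capsaicin mean from the vehicle mean, with a confidence interval. If the checks hold and the difference is clear, I will report that capsaicin-sensitive sensory nerves contribute to the extract's action in denuded beds.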